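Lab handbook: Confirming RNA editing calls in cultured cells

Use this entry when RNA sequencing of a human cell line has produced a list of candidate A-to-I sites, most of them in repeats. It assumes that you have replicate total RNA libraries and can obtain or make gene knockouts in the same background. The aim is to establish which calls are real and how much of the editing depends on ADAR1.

1. Sequence wild-type (WT), ADAR1 knockout, and ADAR1/ADAR2 double knockout cells. Only the double provides an editing-free baseline, because ADAR2 can preserve nearly half of clustered Alu editing, largely intronic and distributed over most edited transcripts.

2. Pool WT replicates, merge matching mismatch types within 100 nucleotides, and start with a five-site minimum. This suppresses scattered noise but loses isolated sites, so examine those separately.

3. Treat C-to-T and G-to-A identically, since they reveal noise. Tune thresholds until they form only a few percent of retained clusters.

4. Recount E = G/(A+G) in every genotype. Skip poorly covered regions, because missing reads prove nothing.

5. Accept clusters with 1 − E(double)/E(WT) ≥ 0.85, reject essentially unchanged ones, and mark the others ambiguous. Ignore the single knockout here, or you will discard real editing.

6. Calculate ADAR1 dependence as [E(WT) − E(single)]/[E(WT) − E(double)]. Separate introns from untranslated regions, because their dependence can differ.

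7. Call each knockout independently and measure its excess of editing-type clusters over controls. Reports of the residual disagree, so establish it for your own cells.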